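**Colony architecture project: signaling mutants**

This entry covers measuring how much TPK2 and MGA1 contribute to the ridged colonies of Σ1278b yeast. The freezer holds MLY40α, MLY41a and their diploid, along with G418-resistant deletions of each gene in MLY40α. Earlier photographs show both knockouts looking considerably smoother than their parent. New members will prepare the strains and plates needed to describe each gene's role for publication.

Build the single knockouts in a verified RIM15⁺ parent before drawing conclusions. MLY40α differs from MLY41a by a RIM15 nonsense allele, 1216G>T, that is barely visible alone but greatly strengthens these two otherwise weak deletions. Comparing them with MLY40α therefore inflates each gene's role.

1. **Sequence RIM15 in the starting stocks.** Appearance will not reveal the stop at codon 406. Check available genome data for other stops and frameshifts, including heterozygous sites in the diploid, which mark differences between the haploids.
2. **Remake both deletions in confirmed MLY41a.** This gives true single mutants. If you must use MLY40α, first repair or cross out the allele and resequence. Catalogue the old knockouts as double mutants.
3. **Keep lineage, ploidy and mating type constant within comparisons.** MATα modestly reduces complexity independently of RIM15, and diploids are mostly smooth.
4. **Resolve mating-type discrepancies with a cross.** Mate the G418-resistant RIM15⁺ knockout to a nourseothricin-resistant rim15Δ strain and dissect tetrads. The separate markers identify wild type, each single mutant and the double. Collect several of each in both mating types, so that the two influences can be separated.
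5. **Plate everything together and score blind on day six.** Use yeast extract and peptone agar with 0.5% glucose, since both medium and age affect ridging.
6. **Assess synergy within each mating type.** Subtract each mutant's score from the wild-type score. A drop in the double that exceeds the sum of the single drops indicates synergy, though only approximately on an ordinal scale.
7. **Put functional RIM15 back into the double.** Recovery of the mild phenotype is a useful check, since support for the interaction rests on qualitative scoring.

Expect residual ridges in doubles, and a generally weaker effect from the stop allele than from rim15Δ. Other MATα stocks need not carry it, and it may not explain other discrepancies, such as the slight structure that ste7Δ and ste11Δ leave only in MATα. Test other developmental traits separately.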